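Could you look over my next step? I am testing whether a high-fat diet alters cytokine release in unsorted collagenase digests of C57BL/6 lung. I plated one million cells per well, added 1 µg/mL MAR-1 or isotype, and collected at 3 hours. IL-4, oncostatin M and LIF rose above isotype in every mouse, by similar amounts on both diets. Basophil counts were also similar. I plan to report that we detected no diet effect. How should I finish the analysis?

Go ahead with the standard comparison. Average replicate wells, subtract each mouse's isotype value, and report the difference between diets with a confidence interval for each cytokine.

Lung digests can look falsely inactive when the stimulus is anti-CD200R3 (Ba13), and a 24-hour harvest can miss LIF. Labs have had varying results there, so check Ba13 against MAR-1 if you ever adopt it. You stimulated FcεRIα, sampled early and saw all three responses, so neither concern applies. If the intervals include zero, your wording stands, and their width shows what effects remain possible.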